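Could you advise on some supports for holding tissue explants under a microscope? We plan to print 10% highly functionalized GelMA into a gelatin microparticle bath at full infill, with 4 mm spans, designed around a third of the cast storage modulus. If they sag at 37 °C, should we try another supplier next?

Your design takes its number from material made another way. Borrowed numbers make a new case seem more like their source than it is. An antibiotic disc cutoff shared across staphylococci can pass resistant isolates of one species, probably because its clear zones are unusually large to begin with.

Your source is solid cast gel, so you will overestimate stiffness and may blame the supplier unfairly.

Bath-printed GelMA can be over 16 times softer than castings, probably because trapped particles melt out. That can outweigh any change of supplier. The evidence is thin, but provisionally redesign around the cast modulus divided by 15–20. Then measure three independent print batches after bath removal, beside castings at 37 °C, and size the spans from those values.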